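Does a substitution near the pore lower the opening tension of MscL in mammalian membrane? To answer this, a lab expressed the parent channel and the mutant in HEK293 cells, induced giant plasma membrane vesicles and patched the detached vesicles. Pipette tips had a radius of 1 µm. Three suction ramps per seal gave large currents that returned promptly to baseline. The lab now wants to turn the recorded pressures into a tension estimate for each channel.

Begin with the force balance on a hemispherical patch. Suction P pulls with force πr²P, while the added tension T holds the rim with force 2πrT. Hence T = rP/2. Including adhesion to the glass gives τ = γ + rP/2.

This assumes that the bilayer carries the load. In a patch on an intact cell, the cortex probably shares it at first. Early ramps then yield small, flickering responses at similar pressures across variants, and one must repeat the suction and compare the full responses that follow. Detached plasma membrane vesicles, however, have left the assembled cortex behind. There is no such support to loosen, and the first ramp counts as much as the third.

Take the pressure at current onset in every sweep and average within each vesicle. Convert using 133 Pa per mmHg and γ = 1.6–3.7 mN/m. An onset of 60 mmHg, for example, would correspond to roughly 5.6–7.7 mN/m. Compare the channels with vesicles as replicates, remembering that tip radius only approximates patch curvature.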